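Dear student,

Deleting map2 from rodent malaria parasites is meant to make males sterile, so that crosses can be controlled. But the line's DNA barcode, steady in blood, falls below its expected share in mosquitoes, possibly because the deletion harms later development too.

Biochemists meet something similar when they mutate a catalytic aspartate in the yeast lipid pump Drs2p to make an inactive control. Both subunits become scarce, for unproven reasons, and the control no longer matches. The mechanisms may be unrelated, but each change costs more than its designer intended. Keep that in mind for your screen.

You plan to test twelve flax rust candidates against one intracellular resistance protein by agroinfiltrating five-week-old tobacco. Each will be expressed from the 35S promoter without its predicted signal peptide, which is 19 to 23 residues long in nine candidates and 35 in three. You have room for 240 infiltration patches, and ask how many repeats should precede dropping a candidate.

Every repeat would rely on one deletion doing only its assigned job. Since functions share parts, it may do more, and repetition will faithfully reproduce the damage. Stopping secretion corresponds to sterility or lost catalysis. The unplanned cost may be stability or recognition, especially in your three long deletions. You could collect perfectly consistent negatives for the very effector you want.

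No number of repeats justifies rejection on one construct. An unusually distant predicted cut can silence a rust effector that works well with four more residues, or uncut. Nor can you simply switch to full-length proteins, because some effectors respond only after trimming.

Obtain all twelve complete coding sequences, and make full-length and predicted mature versions. For the three long predictions, also delete 20, 25 and 30 residues. That makes 33 constructs in one vector. Three repeats, with and without the resistance gene, take 198 patches. Spend the remainder on a known recognised pair on every leaf.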